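Sampling the medium around young brain organoids is meant to reveal whether they convert the thyroid hormone T4 into T3. It can show none, although broken-up tissue performs the conversion. The product has to survive and leave the cells to be counted, and possibly it is retained or destroyed.

Drug screens against Theileria, a parasite that makes white blood cells multiply, have a similar gap. A compound can reduce the parasites without slowing their hosts, possibly because the survivors suffice. Both assays report success only when a further event follows.

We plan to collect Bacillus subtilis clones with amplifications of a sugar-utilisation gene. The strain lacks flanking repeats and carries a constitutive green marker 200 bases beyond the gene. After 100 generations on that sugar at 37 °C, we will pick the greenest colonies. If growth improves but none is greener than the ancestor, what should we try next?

This search, too, depends on a side effect, so it will overlook any success that lacks one.

| Wanted | Observed | Further requirement |
|---|---|---|
| Hormone conversion | T3 in medium | Product escapes intact |
| Parasite loss | Host growth | Host slows down |
| Gene amplification | Green signal | Marker is copied too |

Growth on sugar rewards only the gene, so we might discard the very clones we want. Unlike the organoids, these cells would have no hidden signal to release by breaking them open, because the extra markers would never have been made.

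Before repeating the selection, test the ordinary-looking colonies. In E. coli, duplications form without flanking repeats and can omit an adjacent marker, so unchanged fluorescence shouldn't be trusted to mean one copy in Bacillus either. Keep unselected growth brief, since amplifications collapse. Run qPCR on the selected gene and a distant single-copy locus, alongside the ancestor, and sequence the promoter. Where copies are raised, sequence the junction to learn whether the marker was left out.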